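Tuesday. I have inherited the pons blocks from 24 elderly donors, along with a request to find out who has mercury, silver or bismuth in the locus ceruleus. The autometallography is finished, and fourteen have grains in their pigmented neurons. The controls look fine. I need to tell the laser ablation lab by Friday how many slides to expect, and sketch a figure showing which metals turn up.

My first instinct is to send fourteen, since staining is more sensitive. But it sees only reactive inorganic metal, and the laser sees every form, so neither can screen for the other. I'll send adjacent sections from all 24. My figure needs room for perhaps five or more of the ten negatives showing metal, probably silver, though that expectation is tentative until I count mine. Even silver mapped over grains won't identify them. I'll stain spare sections after potassium cyanide treatment, following our safety protocol, and favour silver only where the grains disappear.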